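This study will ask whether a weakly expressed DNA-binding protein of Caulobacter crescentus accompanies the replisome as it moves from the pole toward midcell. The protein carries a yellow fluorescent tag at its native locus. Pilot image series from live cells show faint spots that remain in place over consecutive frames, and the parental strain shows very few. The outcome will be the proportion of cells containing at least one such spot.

Primary comparison. The reference will be a strain in which the target's coding sequence is deleted from the fusion, leaving the fluorophore under the same transcription and translation signals. Brightness and growth will be compared between strains. The parent will measure only autofluorescence and noise, since free fluorophore can generate seemingly immobile spots in some 30% of cells when untagged cells have almost none. Evidence for this is mixed and may not transfer to Caulobacter, so we will measure the background directly for every promoter used.

Calibration. Tagged replisome subunits of known stoichiometry will be imaged with identical settings. The lowest copy number reproducibly exceeding background will define the detection limit.

Replication dependence. Stationary-phase cells will be washed, held in salts and confirmed not to grow. Replisome markers must fall to background in this condition. Temperature shifts will be avoided because heat can itself reduce focus counts.

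Scoring and estimation. A spot will be classed as stable if it stays within one pixel in three of four frames, and transient spots will be tallied separately. Each independent experiment will provide a stable-spot fraction f for the fusion and b for the reference. We will report f − b with its uncertainty, and (f − b)/(1 − b) as an approximate specific fraction assuming independent sources. Differences comparable to replicate variation will not count as evidence.

Position. The share of spots within expected fork windows will be compared with window length divided by nucleoid length. Position alone will not establish binding.

Decision rules. Replication-associated binding requires the growing fusion strain to exceed both the reference and the non-replicating cells. An excess persisting without replication will be reported as unresolved, being compatible with slow diffusion or nonspecific DNA binding. Absence of an excess will be reported as no detection at the calibrated limit, without excluding fewer copies, short visits or occupancy of a minority of forks. The uncorrected percentage will not be presented as a lower bound.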